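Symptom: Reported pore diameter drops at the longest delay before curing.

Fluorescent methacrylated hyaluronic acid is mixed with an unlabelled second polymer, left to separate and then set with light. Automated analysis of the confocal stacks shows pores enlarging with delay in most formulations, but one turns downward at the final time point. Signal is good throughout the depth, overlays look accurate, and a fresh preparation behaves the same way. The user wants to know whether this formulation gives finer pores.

Likely cause: Pores enlarge by merging, and late in separation they can enclose small blobs of fluorescent matrix. Distance-based sizing then reports the clearance between blob and wall. Near a pore's centre, even a minute blob costs about half the diameter. Adjusting segmentation will not cure this, as the blobs are classified properly.

Check: Page through the pores in every formulation, looking for detached bright material.

Remedy:

1. Save the existing mask for phase fractions and work on a duplicate.
2. Identify connected matrix objects across the whole volume. Do not use 2D hole filling, which deletes struts.
3. Relabel objects completely surrounded by pore as pore, and log their volume fraction. Review those touching the image border yourself.
4. Repeat the sizing for all samples and replot diameter against delay.
5. Where blobs blend into walls, measure across the pore manually and flag those values.

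Verification: Evidence for the relabelling is thin, so compare it with manual widths from both affected and clean stacks. If the downturn disappears, the blobs caused it, and it gives no reason to call that formulation finer.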